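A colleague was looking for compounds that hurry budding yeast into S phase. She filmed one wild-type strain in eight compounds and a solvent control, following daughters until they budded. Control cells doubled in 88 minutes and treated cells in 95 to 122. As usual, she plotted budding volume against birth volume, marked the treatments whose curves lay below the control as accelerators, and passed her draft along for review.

The lower curves do not yet show acceleration. When nutrients slow growth within doubling times of 86–124 minutes, daughters of equal birth size take about the same time to bud, and so bud smaller. Since ln(V_bud/V_birth) equals growth rate times G1 duration, moving from an 88-minute to a 110-minute doubling removes a fifth of the log gain without advancing anything. A compound could even delay budding and still make her list.

She should reanalyze the clock times, using at least 100 daughters per treatment, all born 100 minutes or more before the last frame. Within the overlap of the central 80% of treated and control birth sizes, she should form ten equally wide bins and average the treated-minus-control differences in median G1 duration. An accelerator should shorten G1 beyond the scatter among solvent replicates and also reduce gain. Reduced gain with ordinary timing indicates impaired growth.

Whether chemical slowing behaves like nutritional slowing remains an assumption. She should at least confirm that untreated cells share one duration-versus-birth-size curve on carbon sources spanning these rates.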